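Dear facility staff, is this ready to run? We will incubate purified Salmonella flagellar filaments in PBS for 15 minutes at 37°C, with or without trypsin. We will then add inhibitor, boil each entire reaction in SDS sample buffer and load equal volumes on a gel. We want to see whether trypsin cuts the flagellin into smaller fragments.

Yes, once one point is considered. You will attribute a difference between treated and untreated tubes to cleavage, and such comparisons can mislead when treatment also changes how much material reaches the analysed fraction. When live cells are shaved, for example, soluble exported FlgM can turn up only in the trypsin supernatant, which makes it look like a surface protein.

Nobody knows whether that reflects extra export, liberation from cells or better recovery during cell removal. However, each explanation needs cells or a separation step, and you have neither. Both tubes start with the same protein, and both are sampled whole.

Please send the samples as described. We will run them side by side with a size ladder. If the flagellin band weakens and smaller flagellin bands appear in the treated lane, you can read that as cleavage.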